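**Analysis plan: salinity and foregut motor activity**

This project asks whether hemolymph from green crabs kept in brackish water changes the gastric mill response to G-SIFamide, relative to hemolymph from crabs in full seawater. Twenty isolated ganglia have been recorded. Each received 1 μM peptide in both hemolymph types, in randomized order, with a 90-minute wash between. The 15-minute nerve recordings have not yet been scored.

Pooling both applications in a paired test could understate the salinity effect by about half. In Jonah crabs, peptide delivered in hemolymph leaves the gastric mill circuit largely unresponsive for hours, so second applications say little about the donor. Green crabs may differ, but we will not assume that they recover.

**Primary data.** We will retain only each ganglion's first application, which yields two randomized, independent groups.

**Scoring.** After dropping the opening minute, we will label four 200-second segments rhythmic, irregular, or nonrhythmic. Rhythmic segments must show inferior cardiac bursts of at least one second, pyloric interruptions, and coordinated gastric neuron firing. Strict lateral gastric and dorsal gastric alternation is unnecessary. We will check these criteria on coded green crab traces.

**Comparison.** Each ganglion supplies one rhythmic fraction. We will report the difference between group means with a confidence interval.

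**Carryover.** Within each hemolymph type, we will compare first with second applications. Weaker second responses would suggest desensitization. Preserved pyloric acceleration will not qualify any second application for inclusion, because it can survive gastric mill suppression.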